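When success takes several steps, a test of the first will pass some failures. Pseudomonas colonies that clear milk agar, for example, look self-sufficient. Clearing mainly needs one secreted enzyme, however, while growth on milk protein needs another as well. Mutants that borrow the second from neighbours are exposed by an additional, more selective growth test.

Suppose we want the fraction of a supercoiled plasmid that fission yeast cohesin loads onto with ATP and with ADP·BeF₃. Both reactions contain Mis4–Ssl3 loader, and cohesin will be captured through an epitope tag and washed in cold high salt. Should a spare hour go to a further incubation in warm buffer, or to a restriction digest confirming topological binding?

Retained plasmid corresponds to cleared milk, and ring entry to growth. Complexes that manage only the former inflate the analog result, making hydrolysis seem optional.

Such complexes do form. Before hydrolysis, DNA lies enclosed between the loader and Smc3. Cold salt leaves this enclosure shut, and a digest releases DNA from it just as from a loaded ring.

The warm incubation is therefore the selective test. Hold half of each sample at 32°C for 60 minutes in 500–750 mM NaCl without nucleotide, and half on ice. The intermediate comes apart on warming, whereas hydrolysis-loaded cohesin persists. Report warm-retained DNA over input, doubled for the split, beside a no-nucleotide control.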